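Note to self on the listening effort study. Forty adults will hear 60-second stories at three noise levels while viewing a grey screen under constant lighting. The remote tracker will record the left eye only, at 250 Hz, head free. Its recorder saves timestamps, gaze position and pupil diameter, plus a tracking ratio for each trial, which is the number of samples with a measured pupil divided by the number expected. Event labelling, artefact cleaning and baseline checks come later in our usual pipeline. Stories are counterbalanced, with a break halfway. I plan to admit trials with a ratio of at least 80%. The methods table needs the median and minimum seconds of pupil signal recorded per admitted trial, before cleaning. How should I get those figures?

Each story lasts 60 seconds and the tracker samples at 250 Hz, so I expect 15,000 samples per trial. The tracking ratio is the number with a measured pupil divided by that expected number. Multiplying the ratio by 15,000 recovers the measured samples, and dividing by 250 turns them into seconds. That reduces to the ratio times 60.

I should consider whether the ratio counts the same thing the table asks for. Blinks and head movements that lose the pupil already lower the numerator, so they need no further subtraction. Dropped samples are also covered, because the denominator is the number expected. Only the left eye is recorded, which leaves no ambiguity about whether one or both eyes had to be detected.

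Some measured diameters will be distorted by partly closed lids or viewing angle, and the pipeline may later reject them. That would matter if I were reporting usable signal, but the table specifies signal recorded before cleaning. Event labelling also comes afterwards, so fixation classification cannot affect the ratio. Subtracting the first timestamp from the last would give the wrong quantity, since that span includes the gaps.

Noise level or fatigue might change how often people blink, but the ratio would faithfully reflect the resulting loss. The 80% threshold means that every admitted trial has at least 48 seconds, although the actual minimum may be higher and must come from the data. Even rounding to whole percentages would shift a duration by only 0.3 seconds at most.

I will keep trials with a ratio of at least 0.80, multiply each ratio by 60 seconds, and report the median and minimum across those trials as seconds of recorded pupil signal before cleaning. My only check will be that the recorder's trial window matches the story itself, without an added baseline period. I am very sure of this calculation, because it follows directly from how the ratio is defined.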